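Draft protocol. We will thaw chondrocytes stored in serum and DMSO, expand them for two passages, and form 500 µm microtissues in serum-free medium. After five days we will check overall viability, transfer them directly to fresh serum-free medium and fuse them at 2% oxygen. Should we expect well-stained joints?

Comments. Older microtissues fuse poorly, but these are only five days old. The single viability figure is more interesting, since totals can hide a change in one component, much as averaging touch and ownership ratings hides reduced ownership of a rubber hand.

In microtissues thawed straight into serum-free medium, a living core can conceal a killed surface, presumably caused by sudden protein loss, that becomes a glycosaminoglycan-poor seam. That requires the surface to exist at thawing. Ours forms two passages later, from surviving cells, and the final transfer changes no protein level. Expect the joints usual for fresh microtissues, and proceed:

1. Check overall viability as planned.
2. Transfer directly, without graded serum washes.
3. Fuse for fourteen days and stain with Alcian blue.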